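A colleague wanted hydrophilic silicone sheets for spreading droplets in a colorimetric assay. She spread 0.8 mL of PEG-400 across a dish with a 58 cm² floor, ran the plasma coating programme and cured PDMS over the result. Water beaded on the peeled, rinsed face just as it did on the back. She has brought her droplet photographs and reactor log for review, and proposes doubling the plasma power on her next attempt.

Contact angles on a peeled face reflect whether the skin closed and survived casting, and that depends chiefly on the depth of liquid beneath it. The skin buckles into troughs reaching about 20–50 μm downward. In 20–30 μm of PEG, these can probably stand on the dish and bear the silicone. Her layer was nearly 140 μm deep, so any skin probably broke and sank. More power would leave that problem in place.

She should keep the power unchanged and remake the layer. First she should activate an empty dish in Ar/O2 plasma, weigh it and flood it with about 6 g of PEG. She should then prop it mouth downward at about 35° and let it drain and degas under vacuum for an hour.

The decisive step is the second weighing, which should show only 0.13–0.20 g of PEG. Depth in micrometres equals 10,000 times the mass in grams, divided by the product of density, 1.123 g/cm³, and floor area, 58 cm². Liquid clinging to the walls inflates this figure. She should adjust the draining time until the mass is right.

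For even coverage, her programme should deposit about 200 nm of ethylene plasma polymer between two argon treatments, since Ar/O2 skins stay patchy. The surface should be closed and matte before she pours PDMS. If clear areas remain, the next dish should drain longer.

After curing, peeling and rinsing, she should look for angles of 20° or less at several positions and PEG infrared bands near 2860 and 3100–3650 cm⁻¹. Assays are best scheduled within the week, as wetting weakens over months.

The support explanation has not been observed directly, and the window may differ in her equipment. A few dishes drained to different weights would let her check the window.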